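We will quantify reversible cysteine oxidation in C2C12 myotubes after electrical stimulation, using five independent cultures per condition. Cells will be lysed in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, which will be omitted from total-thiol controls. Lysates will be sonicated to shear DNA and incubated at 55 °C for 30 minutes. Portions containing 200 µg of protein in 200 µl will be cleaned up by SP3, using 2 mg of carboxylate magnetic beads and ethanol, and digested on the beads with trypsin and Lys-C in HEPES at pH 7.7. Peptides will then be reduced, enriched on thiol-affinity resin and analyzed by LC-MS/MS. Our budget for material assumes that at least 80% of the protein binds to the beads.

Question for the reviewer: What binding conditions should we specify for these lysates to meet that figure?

These lysates contain protein at 1 mg/ml with a tenfold mass of beads, both comfortable values for SP3. An equal volume of ethanol leaves 0.5 mg/ml protein and 5 mg/ml beads, which should favor rapid capture. The detergents fall to 0.5% each and remain soluble, and sonication deals with the long DNA that would otherwise gum up the beads.

The pH is below that of many SP3 recipes, but capture depends mainly on solvent-driven aggregation, which I expect to work at pH 6. Raising it would have a cost. Each portion holds 20 µmol of N-ethylmaleimide against roughly 40 nmol of cysteine, and that excess reacts increasingly with lysines under alkaline conditions. This could impair digestion and identification in the blocked samples while sparing the total-thiol controls.

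More ethanol is not clearly better either. Each portion contains about 10 mg of MES, fifty times the protein mass, and MES is much less soluble in ethanol than in water. Binding at 80% risks depositing buffer that could later acidify the digest. At 50%, I expect it to stay dissolved and leave with the supernatant.

Residual N-ethylmaleimide could in principle cap the few nanomoles of thiol released by reduction. However, if about 10 µl remains at each removal, three 1 ml washes reduce the dissolved reagent far below that level. Traces held in the pellet should largely hydrolyze during digestion, before meeting an excess of reductant, so a separate quench is unnecessary.

I would specify ordinary binding at 50% ethanol, with the pH unchanged. Cool the lysate to room temperature, mix it with 2 mg of drained beads, add 200 µl of absolute ethanol, and shake at about 1,000 rpm for ten minutes. Then collect the beads and wash three times with 1 ml of 80% ethanol. I think this is likely to exceed 80% binding, but because the budget depends on it, confirm the figure once on spare blocked and unblocked lysate by comparing input and unbound protein on a stained gel.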